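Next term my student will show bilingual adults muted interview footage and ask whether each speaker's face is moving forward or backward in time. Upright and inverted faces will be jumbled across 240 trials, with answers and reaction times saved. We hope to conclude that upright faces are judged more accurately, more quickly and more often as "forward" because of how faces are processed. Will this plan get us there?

These answers arise from both seeing the direction and being willing to say "forward". Upright faces are discriminated better whether jumbled or blocked, but their extra "forward" answers and slight speed edge are evident only when jumbled. The reason is unsettled, so your plan secures just the discrimination claim.

Randomly give half your recruits separate upright and inverted blocks, counterbalanced for order, with footage, trial count and exclusions unchanged. Test the arrangement-by-orientation interaction on criterion and log reaction time. Report surviving gaps as not due to jumbling alone, and reliably reduced ones as design-dependent.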